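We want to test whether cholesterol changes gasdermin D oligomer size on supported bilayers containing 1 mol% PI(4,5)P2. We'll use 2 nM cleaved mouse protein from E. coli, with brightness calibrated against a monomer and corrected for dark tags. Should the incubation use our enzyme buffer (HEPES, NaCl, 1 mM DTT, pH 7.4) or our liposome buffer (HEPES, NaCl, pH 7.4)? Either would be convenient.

People usually worry about undercounting subunits, but your calibration and dark-tag correction address that.

I'd look instead at the protective ingredient that one recipe supplies at half a million times the protein concentration. With those odds, an interaction that is normally negligible can reshape what you measure. Heme researchers meet this when the detergent that dissolves a membrane protein also removes a cysteine contact to the heme, possibly by pulling subunits apart. Real differences between normal and mutant proteins can then be hidden.

For you, DTT could thin out the spots on both membranes, leaving too few to reveal a cholesterol effect. You wouldn't necessarily see extra monomers as a warning, because uninserted protein can wash off.

Use the liposome buffer. At nanomolar gasdermin D, 1 mM DTT, TCEP or 2-mercaptoethanol can suppress stable membrane association, for reasons still unclear. Divide each stock's reductant concentration by its dilution factor to find the carryover, and exchange buffers if needed.

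Don't assume that the cysteines are free and need protecting, either. Protein from E. coli can be S-acylated, which you can test by hydroxylamine capture with a C192A control. Since labs don't all agree about reductants, include one 1 mM DTT sample, and compare spots per area across all conditions before fitting sizes.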